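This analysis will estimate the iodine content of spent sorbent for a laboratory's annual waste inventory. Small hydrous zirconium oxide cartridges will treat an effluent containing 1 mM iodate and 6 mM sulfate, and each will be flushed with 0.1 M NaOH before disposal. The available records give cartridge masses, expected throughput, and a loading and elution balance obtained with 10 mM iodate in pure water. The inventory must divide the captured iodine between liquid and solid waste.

The existing residue will not be scaled by percentage or by mass, because either would probably overstate iodine in the solid. Retention after concentrated, pure loading largely disappears with more dilute, sulfate-bearing feed, possibly through sulfate competition for irreversible sites.

We will instead saturate fresh cartridges with actual effluent at operating pH, rinse briefly, and strip with 0.1 M NaOH until release is negligible. Solid-waste iodine will equal net uptake minus release, verified by assaying the solid. We expect little, but will tabulate first-use cartridges separately because they may retain more.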